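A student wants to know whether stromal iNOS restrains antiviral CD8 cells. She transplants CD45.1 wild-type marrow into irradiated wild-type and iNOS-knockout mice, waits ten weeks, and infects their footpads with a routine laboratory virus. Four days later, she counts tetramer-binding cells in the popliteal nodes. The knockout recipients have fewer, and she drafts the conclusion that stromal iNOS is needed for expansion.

**Why might her conclusion be backwards?**

Irradiated knockouts can fail to trap circulating lymphocytes. Fewer precursors then yield fewer responders, even if iNOS normally suppresses division.

**What should she measure first?**

She should divide each chimera type's infected geometric mean node count by its own uninfected value, for total cells and for bystanders. Ratios near one, when controls enlarge, signal failed trapping and leave her question unanswered.

**What do unirradiated mice add?**

Both genotypes, treated likewise, show the gene's effect without transplantation. Their normal swelling cannot validate her chimeras, however, because the defect arises when irradiation and deficiency combine.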